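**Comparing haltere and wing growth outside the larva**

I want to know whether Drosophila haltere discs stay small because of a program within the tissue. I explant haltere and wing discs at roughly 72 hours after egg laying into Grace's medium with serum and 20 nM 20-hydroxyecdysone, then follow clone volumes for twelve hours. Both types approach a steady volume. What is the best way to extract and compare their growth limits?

**Best answer:** The standard move is to fit saturating curves and compare their ceilings, but that assumes the tissue decides when to stop. Your medium was designed mainly around older wing discs, and young explants can lose speed in it with no visible damage. One candidate is extracellular adenosine, an inhibitor of fly cell proliferation that larvae normally break down.

Test adenosine deaminase (ADA) first. As you dissect, assign sibling discs of each type to medium containing either 8.3 ng/ml fresh ADA or vehicle. Keep some unimaged to reveal light damage. Count late mitoses and plot ln(V₂/V₁)/(t₂ − t₁) for each hour, where V is clone volume and t is time. If ADA keeps clones growing longer, your original ceilings depended on the medium.

This advice comes from qualitative experience with young wing discs, so treat the haltere cultures as a pilot and be ready to titrate. Should ADA make no difference, move on to oxygenation, squeezing by the mount and insulin signalling. Methoprene reportedly offers young wing discs nothing.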